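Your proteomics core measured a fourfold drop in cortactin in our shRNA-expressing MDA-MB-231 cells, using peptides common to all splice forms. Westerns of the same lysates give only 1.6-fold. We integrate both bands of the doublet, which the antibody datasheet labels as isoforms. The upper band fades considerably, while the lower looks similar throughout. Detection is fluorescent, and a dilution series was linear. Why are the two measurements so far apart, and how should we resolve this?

My best bet is that the lower band is an unrelated protein recognized by the antibody. Including a constant band would dilute a real knockdown, and a dilution series wouldn't reveal this because nonspecific signal can be linear too. If the bands start out equally strong and the upper drops fourfold, their sum falls to 62.5%, exactly your 1.6-fold.

First, quantify the bands separately in your existing images. If the upper alone falls about fourfold, that supports this explanation. The possibilities, in order, are:

- The lower band is cross-reactive. Cortactin does run as a doublet around 80 and 85 kDa, but the datasheet label doesn't establish what your bands are. Blot the same lysates with an antibody against a different epitope shared by all isoforms, which should show roughly the full drop.

- The lower band is a cortactin form that escapes the shRNA. Check whether the hairpin targets a sequence present in all transcripts, and switch hairpins if it doesn't. This fits less well, because the shared peptides would have counted the surviving form too.

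- One measurement has a quantification bias. Under-subtracted background compresses western ratios, so use local background and total protein normalization. On the proteomics side, we should confirm that several peptides unique to cortactin agree and that the knockdown values weren't imputed.

If the second antibody leaves doubt, run a CTTN knockout lysate beside its parental control, since any band that persists in a complete knockout isn't cortactin. Alternatively, we could analyze gel slices from both positions, although closely spaced bands are hard to cut cleanly, or check the total by targeted mass spectrometry. A longer run on a 7.5% gel will help with both cutting and densitometry.

Once the lower band is confirmed as nonspecific, report the upper alone alongside the proteomics result, show both with the lower one marked, and reanalyze any earlier experiments that summed them.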